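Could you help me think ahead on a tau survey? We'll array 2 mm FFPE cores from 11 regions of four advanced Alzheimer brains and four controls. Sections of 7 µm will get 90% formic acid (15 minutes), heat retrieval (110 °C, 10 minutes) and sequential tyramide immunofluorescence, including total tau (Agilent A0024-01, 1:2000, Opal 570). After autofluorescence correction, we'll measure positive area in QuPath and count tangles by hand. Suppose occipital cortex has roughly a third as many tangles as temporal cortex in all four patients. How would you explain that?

The likeliest explanation is the normal regional progression of Alzheimer tau pathology. Tangles appear early in entorhinal cortex and hippocampus, then in temporal and other association cortex, and reach primary visual cortex last. Even in advanced disease, occipital cortex has usually had less time to accumulate them, and its neurons, especially in the primary visual area, are relatively resistant.

A 2 mm core could miss a tangle-rich patch or layer, since tangles favour layers III and V. However, provided the cores sample comparable grey matter, chance placement is unlikely to produce the same threefold gap in all four patients. Both regions also receive the same retrieval and staining, and hand counts rely on recognisable tangle shapes, so they are fairly insensitive to amplification strength or diffuse normal tau.

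I would report tangles per square millimetre of grey matter, paired within each patient, and expect few or no neocortical tangles in the controls. The result supports a lower occipital tangle burden, consistent with the Braak sequence.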